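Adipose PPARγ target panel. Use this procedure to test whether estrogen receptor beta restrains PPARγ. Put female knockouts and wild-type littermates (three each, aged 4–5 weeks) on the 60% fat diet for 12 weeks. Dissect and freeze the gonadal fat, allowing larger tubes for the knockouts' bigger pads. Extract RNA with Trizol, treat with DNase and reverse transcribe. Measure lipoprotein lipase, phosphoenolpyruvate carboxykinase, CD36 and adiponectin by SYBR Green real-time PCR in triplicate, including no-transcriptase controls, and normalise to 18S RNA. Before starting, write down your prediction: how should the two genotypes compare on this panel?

PPARγ binds DNA with the retinoid X receptor and recruits coactivators to switch on genes for fat uptake and storage. All four genes on this panel are positive targets. Lipoprotein lipase frees fatty acids from circulating triglyceride, CD36 helps take them up, phosphoenolpyruvate carboxykinase supports production of the glycerol backbone for their esterification, and adiponectin is a secreted insulin-sensitising hormone. A high-fat diet supplies fatty acid ligands for PPARγ. If estrogen receptor beta acts as a brake, for example by competing for coactivators, deleting it should increase transcription of these genes.

Real-time PCR normalised to 18S reports each message relative to ribosomal RNA, so a bigger pad does not in itself give a higher value. Enlarged fat can become inflamed and contain more immune cells, which might seem to complicate the comparison. However, that tends to lower adiponectin and phosphoenolpyruvate carboxykinase messages, so it would not mimic a rise across the whole panel. Both genotypes also share the diet, and larger pads are themselves consistent with more PPARγ-driven storage.

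The prediction to write down is therefore that all four transcripts will be higher in knockouts than in wild-type littermates. After subtracting the 18S threshold cycle, knockouts should have smaller ΔCt values, with each cycle corresponding to about a twofold difference. The genes need not rise equally, and PPARγ's own message need not rise at all, because the proposed restraint acts on its activity. No-transcriptase controls should be negative or amplify many cycles later than the samples.

Average the triplicates for each mouse and compare three animals with three. With groups this small, a modest increase in an individual gene may miss statistical significance. A coordinated rise across the panel would support the idea that estrogen receptor beta normally restrains PPARγ activity in gonadal fat.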